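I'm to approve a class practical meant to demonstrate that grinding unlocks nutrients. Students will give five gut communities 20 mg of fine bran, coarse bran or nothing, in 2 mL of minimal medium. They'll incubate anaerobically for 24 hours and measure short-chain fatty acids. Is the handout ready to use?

The negative control removes a whole material, so any incidental effect of that material will pass for the advertised one. I know this from cytometry: mast cells bind antibodies regardless of target, which an antibody-free tube never reveals. Here the incidental part is being a particle, and students could give unlocked nutrients too much credit.

Even glass can modestly raise these acids, finer beads more, after a full day in 5% glucose. Labs disagree about it, so the class should test it. Before signing off, I'll add washed beads matching both grinds, at several masses from 0 to 500 mg. That whole series gets 5% glucose, since starving cultures would mask any effect. Students will compare bead and bran size effects within donors, at similar surface area, before explaining either.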